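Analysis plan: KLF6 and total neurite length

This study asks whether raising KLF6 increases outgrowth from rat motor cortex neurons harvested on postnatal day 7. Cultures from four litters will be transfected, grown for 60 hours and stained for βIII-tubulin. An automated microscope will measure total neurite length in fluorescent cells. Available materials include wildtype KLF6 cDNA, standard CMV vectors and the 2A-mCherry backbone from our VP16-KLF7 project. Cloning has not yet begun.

The primary comparison will be untagged KLF6 against EBFP in the same backbone. Each will be mixed 4:1 with a separate EGFP reporter plasmid, keeping total DNA constant. We will average lengths of EGFP-positive neurons within cultures and pair the means by litter.

We will not reuse the 2A-mherry design for this comparison. Although it suits VP16-KLF7, it can remove over half of the response to KLF6 and produce a false negative. That estimate is tentative, so a linked version may be adopted later if it matches untagged KLF6 in parallel wells.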